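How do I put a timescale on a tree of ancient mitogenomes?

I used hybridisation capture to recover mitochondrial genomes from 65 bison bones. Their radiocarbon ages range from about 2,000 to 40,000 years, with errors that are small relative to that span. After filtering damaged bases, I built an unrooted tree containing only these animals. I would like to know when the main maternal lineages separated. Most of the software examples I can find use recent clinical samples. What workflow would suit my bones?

Tips on a tree share branches, so their distances from the root are not independent observations. That is as true of bones as of clinical samples. Root-to-tip regression ignores this dependence, and using it to pick a root, as TreeTime or rtt before node.dating does, can impose durations that clash with the substitutions. Your most important choice is therefore to estimate the root as part of the dating.

1. Express the calibrated ages as dates increasing towards the present. Use regression only to explore temporal signal, since a good R² confirms neither root nor clock.

2. Convert branch lengths to substitutions by multiplying by the number of aligned sites. Run BactDating with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, or use LSD or treedater with root search on. You could pass the resulting root to TreeTime and fix it, but that combination is untested and needs checking too.

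3. In DiagnoDating, generate substitutions on the fitted tree. See whether the simulated branch lengths match yours in mean, variance, maximum and internal proportion, adjusting for false discovery rate.

4. Calculate residuals on posterior trees, as point estimates understate their spread. If you have only a point estimate, multiply its durations by the rate and make a short BactDating run with a continuous strict clock, holding clock and coalescent rates constant. Let F be the Poisson cumulative distribution with mean rate × duration. For each branch with l substitutions, sample u uniformly from F(l−1) to F(l). Compare qnorm(u) with N(0,1) using Anderson-Darling, and take the median p-value across trees.

5. If an earlier regression-rooted fit fails, compare its root with the jointly estimated one first. If the joint fit also fails, look at outlying branches, rate differences, population subdivision and weak signal.

Roughly speaking, regression rooting fails these checks a fifth to two-fifths of the time on clocklike data, while joint fitting seldom does. Those odds are not established for ancient DNA, so rely on your own checks, remembering that passing does not guarantee correct split times.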